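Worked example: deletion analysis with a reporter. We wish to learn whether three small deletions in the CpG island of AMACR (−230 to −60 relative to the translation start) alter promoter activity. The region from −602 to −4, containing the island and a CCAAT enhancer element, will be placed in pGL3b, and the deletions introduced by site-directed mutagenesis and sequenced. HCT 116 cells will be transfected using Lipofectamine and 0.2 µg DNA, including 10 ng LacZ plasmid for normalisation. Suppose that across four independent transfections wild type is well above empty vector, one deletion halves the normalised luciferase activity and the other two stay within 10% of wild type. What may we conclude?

If this conclusion later proved wrong despite good controls, where would I look? My first thought is the fragment's length, since about 600 bp could omit distant elements that compensate for a deletion or depend on the deleted sequence. But all four constructs share the same boundaries, and wild type is well above empty vector, so the fragment is a working promoter. Missing sequence cannot create the difference between these constructs. It only limits how far I can extend the result to the chromosomal gene.

Next I would look at the plasmids themselves. LacZ corrects for transfection efficiency, but it would not reveal a poor preparation of one reporter or a stray luciferase mutation introduced during mutagenesis. Either would have to cost half the activity. High-fidelity mutagenesis and routine DNA quality checks make that unlikely, and two similarly made mutants matching wild type suggest that preparation variability is small. An independent clone would be a cheap confirmation.

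Finally, the coordinates are relative to the translation start, so a deletion near the downstream end could affect the transcription start site or the untranslated leader. Losing a start site would still be a promoter effect. Halving translation through a small leader deletion is possible but less likely than disrupting transcription in a CpG island promoter. I would check its position against the annotated start sites and measure reporter RNA only if it falls within the leader.

I would conclude that one deletion removes or disrupts sequence needed for full activity of this AMACR promoter fragment in HCT 116 cells, reducing activity by about 50%, consistent with loss of a positive regulatory element. The other two have no appreciable effect individually under these conditions. The experiment does not identify the factor involved or establish the size of the effect at the endogenous locus.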